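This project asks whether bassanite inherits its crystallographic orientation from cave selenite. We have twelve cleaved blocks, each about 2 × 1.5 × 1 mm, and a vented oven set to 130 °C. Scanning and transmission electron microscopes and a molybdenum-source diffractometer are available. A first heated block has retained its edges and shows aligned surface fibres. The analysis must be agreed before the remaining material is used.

The primary test will use selenite ground below 35 µm before its hour in the oven. We will take short electron diffraction exposures at several positions on several grains. A single bassanite lattice across a porous, originally single grain will count as support for inheritance.

Pole figures from intact blocks will serve only as a size comparison. Blocks this thick probably retain water despite venting, allowing dissolution and regrowth to randomise their interiors. We will therefore treat neither flat pole figures as ruling out inheritance nor aligned fibres as proving bulk alignment.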